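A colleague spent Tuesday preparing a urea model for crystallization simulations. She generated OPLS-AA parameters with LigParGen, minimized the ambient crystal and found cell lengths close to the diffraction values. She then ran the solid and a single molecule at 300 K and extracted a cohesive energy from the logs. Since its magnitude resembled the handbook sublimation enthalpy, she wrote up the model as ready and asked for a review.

Neither agreement shows that she still has a crystal. Minimization only finds a nearby energy minimum, and a disordered solid can retain enough hydrogen bonds to give a convincing cohesive energy. With LigParGen urea, she should expect a dense amorphous solid within nanoseconds. Its molecule-specific charges are much stronger than those of tabulated OPLS-AA, making it effectively another force field. They are the likely cause, although their effect has not been isolated.

She should open the trajectory before citing that energy. An adequate run uses a periodic block about five cells on each side, held at 300 K and ambient pressure for 10 ns or more, with each axis free to scale. Tabulated OPLS-AA should run alongside as the control. Loss of order with frozen positions and orientations means amorphization, while mobile disorder means melting. A crystal that keeps its packing but is a tenth too dense can still be useful.

I would withhold approval and move to tabulated OPLS-AA or GAFF-D3. The replacement also needs warmer runs, a second starting polymorph, and checks of solution density, structure and diffusion.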